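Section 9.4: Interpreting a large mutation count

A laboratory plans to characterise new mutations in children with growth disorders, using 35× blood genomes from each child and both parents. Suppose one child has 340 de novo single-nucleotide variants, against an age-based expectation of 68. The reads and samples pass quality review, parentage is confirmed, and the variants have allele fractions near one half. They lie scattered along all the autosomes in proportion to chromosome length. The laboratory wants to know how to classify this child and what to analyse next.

The count should be read as germline hypermutation.

A count of this size is misleading when most of a parent's blood cells have lost the transmitted allele across a region, through a deletion or copy-neutral loss of heterozygosity. The parent then appears to lack variants that the child inherited, and these are called as new. Such false calls are confined to the lost region, so they form a cluster on one chromosome.

This child's variants are spread along every autosome in proportion to its length. Regional allele loss of either kind cannot produce that distribution, and the excess would remain whichever chromosome was set aside. The count therefore has its usual meaning, which is about five times the expected number of new mutations.

The analysis proceeds in the ordinary way. Phase the variants against nearby inherited sites to learn which parent contributed the excess. Then tabulate the substitutions in their trinucleotide contexts and compare the spectrum with known mutational signatures. Record the child as hypermutated and take all 340 variants into those analyses.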